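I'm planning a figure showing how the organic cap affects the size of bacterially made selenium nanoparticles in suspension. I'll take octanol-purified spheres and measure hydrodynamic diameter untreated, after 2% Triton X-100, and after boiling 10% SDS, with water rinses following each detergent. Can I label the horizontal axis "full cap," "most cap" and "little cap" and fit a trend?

That quick plot would credit every size difference to the amount of cap, which you haven't measured and which doesn't predict which detergent clumps particles more. Your middle point could be the highest, because Triton can aggregate them more than SDS even though it removes less.

Your last point needs checking too. Different labs see different things after SDS, including unchanged diameter and stepwise growth with cap loss. The disagreement extends to the same strain and remains unexplained.

Add a water-only sample that goes through identical spins and rinses, to show what handling does. Remove detached material at 16,000 g for 20 minutes and resuspend in water. For every sample, record polydispersity and zeta potential as well as diameter, and examine several electron microscope fields for aggregates. On separate aliquots, quantify carbohydrate by phenol-sulfuric acid, protein by Coomassie staining on paper, and extracted lipid by sulfo-phospho-vanillin, each per milligram of dry particles.

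Then label the axis by treatment, drop the trend line, and show composition and aggregation in separate panels.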